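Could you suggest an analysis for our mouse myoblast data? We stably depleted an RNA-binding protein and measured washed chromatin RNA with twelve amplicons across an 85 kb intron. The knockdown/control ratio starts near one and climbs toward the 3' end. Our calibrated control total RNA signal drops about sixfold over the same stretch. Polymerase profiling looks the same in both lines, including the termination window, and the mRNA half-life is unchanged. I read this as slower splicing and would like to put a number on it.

Your reading is sound. I would worry about leftover lariats if they decayed slowly enough to flatten or reverse the intron's gradient, since that can disguise a splicing change. Your sixfold drop in control total RNA shows that they are cleared much faster than polymerase travels, so you can use the standard nascent RNA analysis.

1. Write the signal as S(x) = F × [(L − x)/v + 1/ks], with position x, intron length L, initiation rate F, elongation speed v and processing rate ks.

2. Hold v equal between lines. Your unchanged ratio of termination-window to gene-body reads supports this, provided termination dwell time is constant.

3. Fit the chromatin ratios for changes in F and ks, weighting by replicate error. A longer wait for splicing adds equal signal everywhere, which matters proportionally most at the weak 3' end. That explains your climb.

4. Repeat with several plausible baseline rates and report the range.

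Finally, check that the spliced/unspliced ratio falls. With mRNA half-life unchanged, you can attribute that fall to slower splicing.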